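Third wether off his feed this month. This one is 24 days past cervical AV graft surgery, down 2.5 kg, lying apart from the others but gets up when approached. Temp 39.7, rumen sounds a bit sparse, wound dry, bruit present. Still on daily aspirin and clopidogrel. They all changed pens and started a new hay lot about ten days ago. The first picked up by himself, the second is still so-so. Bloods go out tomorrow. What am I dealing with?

My best bet is digestive upset from the new hay and pen move, since three animals are affected and one recovered unaided. However, the weight loss and lying apart warrant a vet's examination today, particularly to exclude an abomasal ulcer or infection. His 39.7 is borderline and doesn't separate these.

Check whether all three became ill after the change. Open several bales for mold, heating or coarse stems, and watch for bullying at the feeder and water. Put the group on the old lot or good grass hay, and feed him separately within sight of the others. Improvement in two or three days would support this explanation. Save some suspect hay for testing.

An ulcer comes next, given aspirin plus stress, with clopidogrel worsening any bleeding. Look now for pale eyelids, black feces and tooth grinding. Ask the vet before the next dose about holding the drugs and giving injectable pantoprazole, and avoid adding flunixin or meloxicam.

Graft infection remains possible despite a dry wound and bruit, as does pneumonia after the move. Take temperatures twice daily across the group, listen to his chest, and scan for perigraft fluid. Draw blood cultures before any antibiotics. Because he's a wether, also watch him pass a good stream of urine today, as obstruction can start this way.

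If he is grafted on both sides, narrowing of both jugulars could be causing brain edema despite the bruit. That complication is inconsistent, so check both veins on today's scan before blaming it.

Tomorrow, request a CBC, fibrinogen, chemistry including protein, urea and creatinine, BHB, fecal occult blood and an egg count. Sample the so-so goat too, and spin a PCV today if possible. Low PCV and protein suggest bleeding or Haemonchus, while high fibrinogen favors infection. If everything is normal and changing hay doesn't help, image the heart for endocarditis or shunt overload.

Straining, black feces, pallor, bloat, head or neck swelling, neurological signs, labored breathing, a temperature above 40.5 or inability to rise needs an emergency call.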